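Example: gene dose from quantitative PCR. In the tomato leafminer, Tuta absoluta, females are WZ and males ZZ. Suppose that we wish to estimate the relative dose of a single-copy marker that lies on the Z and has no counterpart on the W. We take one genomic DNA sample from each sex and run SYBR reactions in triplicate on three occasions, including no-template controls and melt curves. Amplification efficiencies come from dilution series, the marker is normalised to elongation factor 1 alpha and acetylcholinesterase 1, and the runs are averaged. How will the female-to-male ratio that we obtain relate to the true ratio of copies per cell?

Your marker starts at one copy per diploid female cell and two per male cell, while an autosomal reference has two in both. Extraction loses DNA, but it has no reason to lose Z sequence preferentially in one sex, so differences in yield and loading divide out. Polyploid tissues generally multiply marker and references together. The W adds a little to female DNA mass, which normalisation also removes, and dosage compensation acts on expression, leaving genomic copies unchanged.

The step that could distort this is the denominator. If both references were Z-linked, your ratio would be 1, and if one were, their geometric mean would give about 0.71. Sex chromosome fusions do occur in moths, but both genes are usually autosomal, and nothing here suggests otherwise. They also check each other: their ratio should be the same in both sexes, whereas Z linkage of one would shift it twofold.

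During amplification, you are resolving a difference of about one cycle. Your dilution series correct for efficiency, and the melt curves and blanks reveal stray products. A residual normalised error of 0.2 cycles would give roughly 0.44 to 0.57, still well clear of 1. Repeated runs reduce measurement noise, although they cannot reveal a peculiarity of either DNA preparation.

You should therefore obtain a female-to-male ratio close to 0.5, matching the true ratio of one copy to two, with modest technical scatter and no expected systematic bias.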